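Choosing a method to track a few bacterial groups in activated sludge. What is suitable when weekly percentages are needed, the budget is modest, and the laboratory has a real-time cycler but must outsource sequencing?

Group-specific qPCR is the best fit, with each group expressed as a percentage of total bacterial 16S rRNA gene copies in the same extract. It gives results within a day and costs little once established. Choose published assays validated in sludge, and check their coverage against the MiDAS or SILVA database.

Collect mixed liquor at the same place and time each week, pellet 1 to 2 ml, and freeze a spare. Extract with a bead-beating soil kit, keeping the settings constant because many sludge organisms resist lysis. Run triplicate 20 µl reactions with 1 to 10 ng DNA, using the published primer concentrations and annealing temperatures. SYBR Green with a melt curve is usually adequate, while probes help separate close relatives.

Each assay needs no-template controls and a tenfold dilution series of synthetic DNA or linearised plasmid, ideally giving 90 to 110% efficiency. Test a tenfold sample dilution for inhibition too. It should come up about 3.3 cycles later, and a clearly smaller gap means the extract needs diluting or cleaning. Including an aliquot of one reference sludge extract on every plate helps distinguish assay drift from real change.

Report the results as percentages of gene copies, since copies per cell vary between organisms. Trends will be more reliable than the exact values, and an isolated change of less than about twofold deserves confirmation.

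FISH is a good alternative if a fluorescence microscope is available and filaments or floc structure matter. Outsourced 16S sequencing is better when the targets are unknown or numerous and results can wait a few weeks. Sequencing a handful of samples at the outset is worthwhile anyway, to confirm that the assays target organisms the plant actually contains.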